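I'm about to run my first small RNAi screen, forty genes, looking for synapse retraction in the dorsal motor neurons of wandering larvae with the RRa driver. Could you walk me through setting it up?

Plan this as an aCC screen, scoring the type Ib terminal on muscle 1. Your crosses give one copy of RRa, which by third instar often labels only aCC, while RP2 tends to need two. This varies between labs, so first cross it to your control RNAi at your screening temperature and check for GFP on muscles 2, 9 and 10 before including RP2.

- Cross about ten virgins carrying RRa and UAS-mCD8-GFP to five RNAi males, flipping every two days. Use 27 to 29°C throughout, and add UAS-Dicer-2 for long hairpins.
- Run about ten genes per batch, ideally with two independent hairpins each. Include a background-matched luciferase or mCherry control and a known retraction inducer, such as ankyrin2 RNAi, validated in your pilot. Use larval-visible balancers.
- Fillet six wandering larvae per line. Fix in 4% paraformaldehyde for about 15 minutes, and stain for Brp, Dlg and HRP.
- Score segments A2 to A5 blind. Retraction means postsynaptic Dlg left without Brp, with fragmented or absent HRP. Missing GFP alone may just be driver fading.
- Calculate the fraction of junctions retracted per larva, using larvae as your sample size.

Retest hits with ten or more larvae and a nonoverlapping hairpin, and examine younger animals to distinguish retraction from failed growth. To test hits in RP2, build RRa into those RNAi stocks and your control, then cross to RRa for two copies. Negatives may reflect weak knockdown, so retry favorite genes with OK371-Gal4, which is also your fallback if the positive control fails.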